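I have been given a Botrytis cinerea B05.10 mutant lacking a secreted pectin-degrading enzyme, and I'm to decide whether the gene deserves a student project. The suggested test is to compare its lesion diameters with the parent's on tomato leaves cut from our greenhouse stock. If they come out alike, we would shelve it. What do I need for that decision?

I need more than cut tomato. With B05.10 mutants in reactive oxygen detoxification, especially sod1, it can miss most of a defect visible on attached leaves of other hosts. Whether that extends to wall-degrading enzymes is unproven, so I'll use the same approach as a first check.

I'll infect detached tomato and attached bean, Nicotiana benthamiana and Arabidopsis together with mutant and parent, adding sod1 as a control. Then I'll score at 60 hours and fit a strain × host interaction. We shelve the gene only if the mutant keeps up throughout.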